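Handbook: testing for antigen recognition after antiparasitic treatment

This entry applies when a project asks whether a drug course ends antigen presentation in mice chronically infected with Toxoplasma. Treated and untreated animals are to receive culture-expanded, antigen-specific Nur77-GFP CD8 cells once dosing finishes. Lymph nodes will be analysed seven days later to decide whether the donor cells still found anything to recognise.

Reading baseline GFP as antigen clearance is tempting, but in at least one chronic mouse Toxoplasma infection, day-seven GFP is similar with or without antigen.

1. Label donors with CellTrace Violet, because full dilution in that infection is four to six times commoner with antigen.
2. Include time-matched, identically treated parental-strain controls, because inguinal nodes show about as much dilution as brain-draining nodes and cannot serve as negatives.
3. Compare fully diluted fractions within each node type to account for background division.

If treated mice clearly exceed their parental controls, record that presentation continues somewhere in the host.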